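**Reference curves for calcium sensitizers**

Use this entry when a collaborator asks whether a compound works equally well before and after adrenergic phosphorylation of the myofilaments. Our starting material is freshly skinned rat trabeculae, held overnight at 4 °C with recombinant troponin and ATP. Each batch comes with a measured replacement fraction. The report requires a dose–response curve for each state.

1. Dephosphorylate after exchange, because troponin I can otherwise start near 0.9 mol Pi/mol, blurring the two states. Retained kinases probably act overnight, even without added cAMP. Wash away ATP and EGTA, then give 3,000 units/mL lambda phosphatase with 1 mM MnCl₂ for one hour at room temperature.
2. Rinse in relaxing solution three times for ten minutes and record immediately, since returning ATP permits rephosphorylation.
3. Confirm less than 0.1 mol Pi/mol on Phos-tag blots, because this procedure rests on limited evidence.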